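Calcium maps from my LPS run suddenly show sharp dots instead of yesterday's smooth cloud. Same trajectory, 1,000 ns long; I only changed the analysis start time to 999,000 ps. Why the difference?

You're now averaging over only the last nanosecond, because 999,000 ps is 999 ns. Calcium bound to LPS barely moves in that time, so each ion appears as a dot. Yesterday's longer average blended many positions into a cloud. Depending on your output interval, today's map may contain just one or two frames.

- If you meant to discard the first 99 ns, start at 99,000 ps.
- If you wanted the last 100 ns, start at 900,000 ps.

For the final map, I'd use everything after the membrane area and calcium-phosphate contact counts level off, with membrane drift removed. Compare the two halves of that interval using the same grid and colour scale to see whether the pattern is stable.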